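Printed gene-delivery arrays are meant to give each small island of cells a single construct. Rinsing around the time of seeding can increase mixing between islands, possibly by sweeping loose material across. The general concern is that a wash may rearrange the very pattern being studied.

**Exercise**

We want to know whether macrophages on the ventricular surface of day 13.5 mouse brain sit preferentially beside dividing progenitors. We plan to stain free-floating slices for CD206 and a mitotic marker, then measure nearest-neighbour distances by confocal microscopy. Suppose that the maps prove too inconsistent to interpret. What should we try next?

**Solution**

Position is the measurement, yet one of the two partners is merely stuck to an exposed surface. Moving liquid can remove such objects or set them down elsewhere. The progenitors are fixed landmarks, like the islands, while the macrophages are free to shift. Some patches empty and others stay populated, so a real association could vanish or a false clustering appear.

The tempting next step, slide-mounted cryosections, also loses and moves these cells. And although an array can go unrinsed, immunostaining needs its washes. Cover the cells instead, which keeps their numbers and locations near those in the living embryo. Embed the unopened brain in agarose, cut vibratome slices about 500 µm thick, and re-embed each slice with as little prior rinsing as possible. Stain within the gel, and measure distances only at depths where both markers label evenly.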